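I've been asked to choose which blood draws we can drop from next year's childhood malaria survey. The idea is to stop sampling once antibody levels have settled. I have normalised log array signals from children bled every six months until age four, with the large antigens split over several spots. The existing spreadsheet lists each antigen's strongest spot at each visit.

First I need to see whether each antigen's pieces move together, using age plots and within-child correlations averaged over pairs and children. A piece that starts high, perhaps saturated, could hold the spreadsheet value steady while its neighbours keep climbing, and I would cancel visits we need. Looking for changes in which spot wins wouldn't warn me, since that piece would always win. Wherever I find this pattern, I'll rescore every visit as the mean of all the log signals, the strongest included. I'll call a response settled only when the individual curves agree.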